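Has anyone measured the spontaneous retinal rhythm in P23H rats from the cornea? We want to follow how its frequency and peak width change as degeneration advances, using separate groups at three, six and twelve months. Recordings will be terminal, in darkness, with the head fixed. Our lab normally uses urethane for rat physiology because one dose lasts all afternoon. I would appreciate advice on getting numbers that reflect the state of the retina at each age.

I would use ketamine/xylazine at every age, at your veterinarian's approved rat doses. The convenient anaesthetic can reshape the very rhythm you are measuring. In rd1 mice, urethane gives a peak near 7-8 Hz and roughly 1 Hz wide, whereas ketamine/xylazine gives 10-15 Hz, like isolated retina, and about 5 Hz wide. That evidence is slim, lacks awake recordings and may not transfer to rats, so check with a few age-matched animals under each drug, analysed separately.

Avoid benzodiazepines, since diazepam nearly silences the oscillation. Be wary of isoflurane and barbiturates too.

P23H rhythms in mice lie near 5 Hz, close to breathing artefacts, so log respiration and heartbeat and confirm that your peak follows neither. It should also be absent in healthy rats.

Record at 0.1-500 Hz with 2 kHz sampling. Average spectra from clean five-second epochs filtered at 1-45 Hz, then fit log power with an aperiodic background plus Gaussians. Compare ages using the Gaussian mean for frequency and 2.355 standard deviations for width.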